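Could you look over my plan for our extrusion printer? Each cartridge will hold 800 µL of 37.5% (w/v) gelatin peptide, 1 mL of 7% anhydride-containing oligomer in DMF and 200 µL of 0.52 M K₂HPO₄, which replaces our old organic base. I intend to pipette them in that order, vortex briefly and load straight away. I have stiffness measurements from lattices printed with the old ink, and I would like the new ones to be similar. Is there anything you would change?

Change the order so that the oligomer goes in last. Concentrated phosphate forms a white precipitate with the peptide, and your sequence risks cross-linking the ink before this dissolves, leaving weak, uneven strands.

Combine the peptide with the full phosphate dose first. Mix thoroughly for at least 30 s, and keep going until it is completely clear. Only then add the oligomer, start timing, vortex for 5 s and load. The risk from adding phosphate last is inferred rather than separately tested, so check a trial print against your old ink.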